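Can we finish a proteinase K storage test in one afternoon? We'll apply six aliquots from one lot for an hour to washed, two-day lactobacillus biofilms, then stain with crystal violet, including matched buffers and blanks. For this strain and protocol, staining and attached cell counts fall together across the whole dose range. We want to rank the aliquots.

Lot variation is excluded, since all six share a source. Using stain to follow digestion can be treacherous when the leftovers bind more dye. Some established lactic acid bacterial biofilms darken with protease or periodate, possibly through loosening without detachment, and fade with DNase even in salty spent medium, suggesting DNA as their framework.

That trouble requires stain and attached biomass to part company. You know that they move together for your strain, under this exposure, at weak and strong doses alike.

One afternoon is enough. Run the aliquots side by side in replicate wells, subtract blanks, divide by the buffer control, and rank the lowest ratio as the most active.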